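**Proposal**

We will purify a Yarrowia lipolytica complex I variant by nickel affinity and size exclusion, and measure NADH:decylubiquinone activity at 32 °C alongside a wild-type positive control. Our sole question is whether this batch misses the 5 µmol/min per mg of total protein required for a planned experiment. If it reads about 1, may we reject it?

**Review**

This rate sums everything that oxidises the donor, and such sums exaggerate any single part. Labelled malate similarly overstates a leaf's photosynthetic pool, probably because other pools label too.

Here the alternative dehydrogenase NDH2 may well come through both columns. It can make inactive variants appear active and piericidin-resistant, which is why claims of residual activity need the selective donor deamino-NADH and shouldn't rest on normalised background.

To mislead, though, the addition must be able to change the decision. The authors ask only whether the batch falls below an absolute threshold, and NDH2 can only raise the reading. If the total is 1, complex I contributes at most 1. Run the assay with ordinary NADH as proposed, and reject the batch on that result.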